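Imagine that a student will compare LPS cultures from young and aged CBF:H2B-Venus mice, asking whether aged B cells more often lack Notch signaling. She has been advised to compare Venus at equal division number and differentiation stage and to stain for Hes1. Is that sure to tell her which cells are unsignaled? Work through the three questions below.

Question 1. Does the advice guarantee a correct call?

No. Matching exposes dimness associated with differentiation, whatever its cause, but does not correct the reading. Hes1 staining reveals target expression that Venus misses, but does not prove ongoing signaling, since other pathways regulate Hes1. She still needs both. In these mice, about half of marginal zone B cells start out dim despite high Hes1, and in LPS the cells further toward plasma cell fate are more often dim after the same number of divisions. An age difference in differentiation could therefore pass for a difference in Notch.

Question 2. What should she do at the bench?

Before culture, she gates CD21-high, CD23-low marginal zone cells and records their Venus-low percentage and bright-peak median separately. She labels CD43-depleted splenic B cells with CellTrace Far Red and plates 5 × 10^5 per well in flat-bottom 96-well plates, in supplemented RPMI-1640 with 10% FCS and 50 µg/ml LPS. At harvest she stains for CD138, B220 and viability.

For Hes1, she fixes fresh and cultured aliquots in 2% paraformaldehyde for 10 minutes at room temperature. She then gives them 10 minutes in ice-cold 100% methanol, stains for 1 hour at room temperature, and reads both Venus fractions.

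Question 3. How should she reach her conclusion?

The crucial step is to divide live cells by dye intensity and then by CD138 level. Within a dye peak, she should expect the Venus-low percentage to rise with CD138. She then compares young with aged cells in the same bin. If the overall age gap disappears there, she reports a difference in the cultures' division or differentiation profiles. She reports evidence of reduced Notch activity with age only for bins in which aged cells are both more often dim and lower in Hes1.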